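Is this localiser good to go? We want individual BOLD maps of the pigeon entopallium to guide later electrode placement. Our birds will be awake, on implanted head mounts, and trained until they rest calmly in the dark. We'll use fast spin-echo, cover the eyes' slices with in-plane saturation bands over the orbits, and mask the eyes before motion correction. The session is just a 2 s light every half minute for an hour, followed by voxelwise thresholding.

Best answer: The usual objection would be artifacts from those huge moving eyes, but your bands and masks address it. What I'd question is treating a calm subject as an attentive one. Training an animal to ignore its surroundings, then showing it something of no consequence over and over, favours sleep. You get no warning from the motion traces, because a sleeper keeps beautifully still.

Pigeons trained like yours do shut their eyes and drowse. How much signal that costs isn't known, but it will probably push some responsive voxels below threshold. You could get a shrunken or empty map and reject a good bird or recording site. Keeping only the alert trials may not leave enough for a map either.

So add one thing before you start: pair each light with a drink, even though it's only a localiser. This advice comes from hands-on experience, without a controlled comparison behind it. With ethical clearance, remove water the previous night. Free the lower jaw, offer about 0.2 ml at the beak for 1 s of each light, and give the water back when you finish. As long as the mount is rigid, image stability should be much as it is at rest.

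Expect activity beyond your target, since jaw movements drive the nucleus basalis and rewarded cues recruit other sensory and limbic areas. Keep the water anyway, and don't read every blob as visual. Record the jaw so that you know when the bird drank, and choose electrode targets within the anatomical entopallium. If a border must be shown to be purely visual, add light-only and water-only probes while monitoring the eyes.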